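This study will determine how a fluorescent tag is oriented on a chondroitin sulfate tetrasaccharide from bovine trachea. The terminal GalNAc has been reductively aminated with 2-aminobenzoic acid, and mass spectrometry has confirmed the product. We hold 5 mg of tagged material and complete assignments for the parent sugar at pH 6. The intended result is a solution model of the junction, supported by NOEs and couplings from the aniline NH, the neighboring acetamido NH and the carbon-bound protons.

The junction contains two NH groups with opposing pH needs. The aniline NH probably exchanges by protonation even in mild alkali, while amide exchange is base-catalyzed. Their rates are equal at pH = [pKw + log10(kA/kB)]/2, where kA is the aniline's acid-catalyzed constant and kB is the amide's base-catalyzed constant. Generic values suggest pH 7.5 to 8, but a tenfold error in each can move the answer by a whole unit, and an opened sugar's amide can remain useful above 9. Calculated rates will therefore not limit our search.

1. We will dissolve the sample in 95% H2O and 5% D2O, with pH 9.4 as the favored condition. This figure derives from one hyaluronan compound and may not transfer exactly to a sulfated sugar or another buffer.
2. We will acquire 1D spectra at pH 6, 7, 8, 8.5, 8.8, 9.1, 9.4, 9.7 and 10, all at the NOESY temperature. Covering the alkaline end matters most. If signals are marginal, we will cool the sample and repeat.
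3. We will monitor each junction NH individually, since the internal amide may behave differently. Exchange at rate k broadens a line by about k/π hertz. The NOESY will be collected at the pH that best serves the weaker signal.
4. Proton and carbon shifts will be assigned at that pH and at pH 6. Close agreement will support using the model across the interval. Otherwise, we will report that it may represent only the alkaline form.
5. Shifts will also be compared with the parent's existing assignments. The parent will stay out of base, where it could epimerize or degrade. Unperturbed residues will retain their known conformations, while the opened residue will be fitted as an ensemble to its own NOEs and three-bond couplings.
6. We will measure NH temperature coefficients. An aniline value of only 2 to 3 ppb/K in magnitude would suggest a hydrogen bond to the ortho carboxylate.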